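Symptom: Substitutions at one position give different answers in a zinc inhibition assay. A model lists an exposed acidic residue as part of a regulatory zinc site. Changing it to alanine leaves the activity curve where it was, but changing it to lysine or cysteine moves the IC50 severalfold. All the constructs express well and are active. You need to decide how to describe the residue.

The telling detail is that inhibition survives removal of the side chain unchanged. Describe the residue as unnecessary for inhibition and its contact as doubtful. The other shifts cannot restore the assignment, because lysine can act at a distance and cysteine can give zinc a new contact. Some sites do tolerate losing a ligand, and findings differ among laboratories, so check your own protein. Re-examine the model, titrate alanine mutants of other candidates beside wild type, and measure each candidate's distance to the metal in any zinc-bound structure before naming a ligand.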